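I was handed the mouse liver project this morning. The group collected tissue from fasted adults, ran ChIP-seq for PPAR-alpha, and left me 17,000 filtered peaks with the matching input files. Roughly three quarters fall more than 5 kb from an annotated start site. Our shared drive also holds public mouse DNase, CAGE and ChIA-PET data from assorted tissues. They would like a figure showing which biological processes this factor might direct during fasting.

I should use enhancer-gene links wherever I have them and the nearest gene wherever I don't. Distance alone will miss enhancers that skip their neighbors, but demanding a link would lose all the real binding that nobody has cataloged. Complete coverage is my priority.

I'll reserve 5 kb on either side of each start site for nearest-gene assignment. Outside those windows, my enhancers will be the pooled DNase sites and CAGE elements at their called widths, since stretching them to 1 kb is more likely to harm than help. Each gets every target backed by a direct ChIA-PET contact or by correlated CAGE or DNase activity. All leftover sequence goes to the closest start site, and my enrichment test must adjust for each gene's total assigned length.

Support for this approach comes from human data, so I need to check it in mouse. I'll compare it with plain nearest-gene assignment on identical public peak sets, scoring how well each recovers the factors' own GO annotations while avoiding unrelated terms of similar size.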